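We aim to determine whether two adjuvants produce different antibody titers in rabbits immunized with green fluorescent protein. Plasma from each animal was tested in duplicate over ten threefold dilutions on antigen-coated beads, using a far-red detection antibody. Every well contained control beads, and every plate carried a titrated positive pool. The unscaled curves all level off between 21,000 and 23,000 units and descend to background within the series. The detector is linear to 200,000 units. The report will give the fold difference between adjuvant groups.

Titers will be expressed as EC50. Midpoints become misleading in bead serology when plasma samples plateau at widely different heights, because the fit then sets aside a difference that can reflect antibody level. A height-preserving measure, such as curve area, is needed in that case. These rabbits' raw plateaus agree to within about a tenth and lie well below the detector's limit. There is thus almost no height information to lose, and the conventional analysis applies.

1. Control-bead fluorescence will be subtracted from antigen-bead fluorescence in each well. Duplicates will be checked against the laboratory's precision limits and then averaged.
2. Each animal's data will be fitted to the four-parameter logistic model, y = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope). Since d denotes reciprocal dilution, a larger EC50 indicates a higher titer.
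3. An analyst unaware of group assignment will examine the residuals and slopes and confirm that measured points lie on both sides of each midpoint. Samples with poor fits will be assayed again.
4. The positive pool will be used to monitor plate drift. Plates outside its established acceptance range will be repeated. On accepted plates, each rabbit's EC50 will be divided by that of the pool to give a relative titer.
5. Relative titers will be transformed to base-10 logarithms and compared between adjuvants with a two-sided Welch's t-test at the 5% level. Each rabbit will contribute one value.
6. The difference between group means and its 95% confidence limits will be back-transformed to give the ratio of geometric mean titers.

The report will show every animal's titer together with the raw dilution curves. The ratio will be described as a difference in binding titer, since both the amount and the affinity of antibody can influence a curve's position.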